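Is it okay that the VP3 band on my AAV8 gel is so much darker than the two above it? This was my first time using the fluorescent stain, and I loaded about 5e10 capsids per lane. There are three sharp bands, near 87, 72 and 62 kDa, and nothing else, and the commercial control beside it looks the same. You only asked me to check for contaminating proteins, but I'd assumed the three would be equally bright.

Yes, that's exactly how AAV8 should look. Each capsid has 60 subunits, with VP1, VP2 and VP3 in a ratio of roughly 1:1:10, so there are about five copies each of the upper two proteins and fifty of VP3. The stain reports roughly how much protein mass is present, so VP3 should be around seven to ten times as intense as either of the others, with some variation between preparations.

Your bands at 87, 72 and 62 kDa are the expected sizes, they match the commercial control, and 5e10 capsids (about 0.3 µg of protein) is a sensible load for a fluorescent stain. You can report it as "VP1, VP2 and VP3 at the expected sizes, comparable to the control, with no additional bands detected at 5e10 capsids per lane."

If you still have the gel, save one image with VP3 unsaturated and a second at a longer exposure, since faint contaminants are easy to miss when the imager sets its exposure on the brightest band. Should that bring up a faint band around 55 to 65 kDa that also crosses the empty lanes, it's most likely keratin from handling. There's no need to repeat the gel.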